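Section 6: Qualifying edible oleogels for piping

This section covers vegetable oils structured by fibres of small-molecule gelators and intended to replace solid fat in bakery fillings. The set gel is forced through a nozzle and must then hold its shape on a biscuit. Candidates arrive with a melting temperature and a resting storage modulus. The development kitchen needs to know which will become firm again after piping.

1. Sweep each candidate from 0.01% to 1000% strain at 1 Hz. Select a probe strain that is linear for all, usually 0.01–0.1%, so that monitoring causes no damage.
2. Reload and record a stable G′₀, since the sweep damages the sample.
3. Alternate 3 minutes of breaking with 30 minutes of probing, at 100%, 200% and so on to 700%. **Continue even when G″ already exceeds G′.** A flowing gel probably retains much of its network, so it may heal well from 100% and hardly at all from piping. Treat 700% as a provisional ceiling, because the evidence covers few gels.
4. Express recovery as 100 × recovered G′ / G′₀. Dividing by the previous step conceals cumulative losses.
5. To separate amplitude from history, test fresh portions at 100%, 700% and wherever recovery halved. Use three identical cycles of 10 minutes breaking and 50 minutes probing.
6. Inspect the rim and recheck low values with roughened plates, because slip and ejection mimic damage.
7. Report mild and severe results with their conditions. Favour the severe ranking, which better represents the nozzle.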